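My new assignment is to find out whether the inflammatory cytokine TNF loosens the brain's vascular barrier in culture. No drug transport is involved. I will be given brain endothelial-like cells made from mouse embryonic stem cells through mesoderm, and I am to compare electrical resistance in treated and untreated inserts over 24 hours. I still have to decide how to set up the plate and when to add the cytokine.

These mouse cells take about a week to tighten, with resistance more than doubling after day 3. If I treated at 48 hours, following human iPSC practice, I could confuse delayed maturation with barrier damage. I will coat with collagen IV/fibronectin, which gives about twice the resistance of laminin-511, and feed daily with medium containing 10 µM retinoic acid. TNF goes in around day 7, once resistance steadies near 350–400 Ω·cm², so that I finish by day 10. That timing comes from one line, so my daily readings must confirm it.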